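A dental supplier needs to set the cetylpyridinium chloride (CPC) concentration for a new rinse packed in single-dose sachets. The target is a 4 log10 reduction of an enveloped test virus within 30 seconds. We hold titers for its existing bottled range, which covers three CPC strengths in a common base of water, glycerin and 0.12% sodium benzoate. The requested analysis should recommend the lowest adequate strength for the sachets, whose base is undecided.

Dose selection will rest on a fresh concentration series of CPC alone. A curve fitted to the bottled range would describe CPC in about 8 mM benzoate, which can suppress its activity substantially. However good the fit, it could lead us to specify needlessly high CPC levels or abandon an achievable target.

At each existing strength, we will test unformulated CPC, CPC with 0.12% sodium benzoate and the bottled product, alongside a base-only control. Lower strengths will be added as needed. All will share pH, soil load, exposure and prompt column separation, with recovery and cytotoxicity verified.

Responses will be expressed as log10(control titer / treated titer), and reductions at the detection limit will be treated as lower bounds. If benzoate depresses the curve beyond replicate error, we will advise omitting it. If the benzoate curve differs from the product curve, we will investigate other ingredients and CPC content.

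Support for this interaction is limited, so no fixed offset will be assumed. We will choose the lowest strength that reliably meets the target and confirm it in the final sachet formulation.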